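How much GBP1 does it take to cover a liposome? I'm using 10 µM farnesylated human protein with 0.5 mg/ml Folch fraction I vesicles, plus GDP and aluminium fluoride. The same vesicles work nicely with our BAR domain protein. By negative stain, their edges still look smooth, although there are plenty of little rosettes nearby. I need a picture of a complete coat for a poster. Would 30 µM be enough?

Switch lipids before spending more protein. Your rosettes are probably free GBP1 polymers, which are discs roughly 59 nm wide that look like striped stacks from the side. They enclose the farnesyl tails, and they tend to dominate when Folch is the membrane on offer. Charge that attracts a BAR domain need not recruit GBP1, and spiking in 10% PS or PI(4,5)P2 generally won't help.

Use brain polar lipid extract, where your current 10 µM should be near saturation. You can also try 25% cholesterol in your Folch, keeping polar extract as the positive control. People get differing results with these lipids, so test your own stocks.

Leave the vesicles out of one reaction. If the rosettes persist, they need no membrane. Skip pelleting, which collects polymers too. Instead, pair Alexa Fluor 488 near the C-terminus with 0.5% rhodamine-PE, excite at 495 nm, and correct for direct acceptor excitation. If I590/(I590 + I520) clearly increases upon activation and your vesicles gain a fringe around 28 nm thick, you have your poster image.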